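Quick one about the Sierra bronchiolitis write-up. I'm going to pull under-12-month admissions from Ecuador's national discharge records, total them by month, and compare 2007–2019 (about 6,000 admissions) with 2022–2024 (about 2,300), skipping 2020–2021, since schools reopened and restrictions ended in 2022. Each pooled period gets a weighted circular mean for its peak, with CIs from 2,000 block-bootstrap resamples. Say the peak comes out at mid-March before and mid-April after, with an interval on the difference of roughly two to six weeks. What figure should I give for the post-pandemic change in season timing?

Let's draw the year as a circle, with one arrow per season. The earlier mean combines thirteen arrows, while the later one combines just three, weighted by admissions. One of those is 2022, when contacts were resuming after two years of suppressed transmission. RSV widely circulated out of season during that rebound, so dropping 2020–2021 doesn't necessarily remove the disturbance.

How odd would one year have to be? Suppose we have three equally large, equally sharp seasons, two peaking in mid-March and one in mid-June. Their mean moves about 27 degrees, or roughly four weeks. That reproduces our entire result with two perfectly normal years, and a displacement that large is quite plausible for a rebound season. An extra off-season wave could also pull the mean without moving the main peak.

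Does the interval protect us? Resampling blocks cannot establish that a shift persists when we have only three seasons, one potentially exceptional. For that question, our sample is three, however many admissions it contains.

So we shouldn't yet give one month as the post-pandemic change in timing. We can say that the pooled 2022–2024 mean fell about four weeks later (interval roughly two to six), but whether the season has really moved needs a year-by-year check. Let's plot each year's curve, compare its mean with the 2007–2019 spread, and recompute leaving out each recent year, especially 2022. If 2023 and 2024 both fall unusually late, we report their shift as provisional. If they sit within the old range, we report a temporary disruption.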